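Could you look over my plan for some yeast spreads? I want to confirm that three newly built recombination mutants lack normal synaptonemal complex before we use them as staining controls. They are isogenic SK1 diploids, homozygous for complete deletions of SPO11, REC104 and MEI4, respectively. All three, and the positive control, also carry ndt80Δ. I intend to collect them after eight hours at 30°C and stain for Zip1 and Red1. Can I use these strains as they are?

Yes, you can. Arrest becomes a concern when mutants retain some ability to make breaks. Given a greatly extended prophase, certain weak alleles recover much more synapsis than others, which distorts comparisons. Your strains each lack an entire gene essential for meiotic break formation, so there is no residual activity for extra time to amplify.

Go ahead with the arrest. Sporulate all four cultures together at 30°C, collect them at eight hours, and stain and image them under identical conditions. Use Red1 to confirm that nuclei have entered meiosis, and score at least 100 per strain, ideally with the slides coded.

Record zero or one Zip1 line as no complex, two or more as partial, and lines throughout as full. Expect extensive synapsis in the positive control and mostly Zip1 foci or a bright polycomplex in the deletions. A polycomplex can be elongated, so don't mistake it for a synapsed chromosome pair. If a deletion strain shows extensive synapsis, recheck its genotype. Otherwise, your controls are ready.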